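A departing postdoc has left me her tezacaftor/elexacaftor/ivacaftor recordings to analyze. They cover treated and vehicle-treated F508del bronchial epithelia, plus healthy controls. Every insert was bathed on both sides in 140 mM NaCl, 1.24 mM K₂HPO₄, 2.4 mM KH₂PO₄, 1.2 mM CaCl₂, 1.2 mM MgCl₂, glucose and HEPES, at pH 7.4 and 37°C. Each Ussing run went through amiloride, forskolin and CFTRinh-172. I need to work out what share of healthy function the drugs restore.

My instinct is to divide treated current by healthy current, so I should ask whether anything in the bath would skew that ratio. It gets skewed when the recording saline omits phosphate. Corrector-rescued F508del current then drops while wild-type current holds, and rescue is understated. Removing apical sodium also takes away the benefit of phosphate.

Her recipe settles both points. The two potassium salts provide about 3.6 mM phosphate, and there is 140 mM NaCl on the apical side. The problem doesn't arise here, and I can do the ordinary analysis.

1. I'll check each trace for acceptable resistance and steady plateaus, applying the same exclusion rules to every group.
2. I'll confirm that the amiloride response had leveled off before forskolin went in, so that changing sodium current doesn't contaminate my readings.
3. I'll define I as the current just before CFTRinh-172 minus the settled current afterward, divided by insert area. Triple-treated cells already pass CFTR current at baseline, so using only the forskolin rise would shortchange them.
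4. I'll average replicate inserts within each donor and treatment, since donors are my independent units.
5. For each patient donor, I'll compute 100 × I(treated)/I(healthy), using the mean of the healthy donors as the denominator.
6. I'll compute the same percentage for vehicle and plot the pairs together, so that residual function is visible. I'll show the spread among healthy donors as well.
7. I'll put the solution recipe, treatment time and drug concentrations in the methods, so that readers can compare conditions with theirs.

These recordings need no adjustment or repetition on account of the buffer. I'll report the percentages as rescue under the stated conditions, and I can start extracting plateaus this afternoon.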